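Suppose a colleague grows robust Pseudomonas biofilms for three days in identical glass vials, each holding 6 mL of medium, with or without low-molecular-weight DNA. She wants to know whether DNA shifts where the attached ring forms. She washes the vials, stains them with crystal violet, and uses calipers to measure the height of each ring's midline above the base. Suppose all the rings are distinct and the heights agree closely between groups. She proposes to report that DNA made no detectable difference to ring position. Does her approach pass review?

Her approach passes, and the conclusion follows from the measurement.

The combination of organism, vessel and treatment does bring a known problem to mind. When robust Pseudomonas biofilms grow on glass with low-molecular-weight DNA, more crystal violet stays behind after ethanol elution, while the ethanol absorbance remains close to that of controls. A match in those absorbances cannot show that attachment is unchanged, and such an experiment calls for a second elution with acetic acid.

That problem arises when dissolved dye stands in for the material on the wall. Here the measurement is a distance, taken with calipers while the stain is still in place. Nothing has to dissolve, so there is no recovery to differ between groups. Whether a ring holds its dye in densely packed cells or in trapped DNA, the stain marks where that ring is. Her claim concerns position, which is what she measures directly.

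She can follow her routine as it stands:

1. Grow treated and control cultures side by side in matching vials, with the same volume of medium.
2. Pour off the cultures and wash each vial three times with water.
3. Stain with 0.05% w/v crystal violet for 2 minutes so that the ring is easy to see.
4. Wash three more times and let the vials drain.
5. Stand each vial on a level surface and measure from its base to the midline of the ring.
6. Compare the heights between groups, with each vial as one replicate, and give the mean difference with its confidence interval.

With distinct rings and closely agreeing heights, she should report that DNA made no detectable difference to ring position.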